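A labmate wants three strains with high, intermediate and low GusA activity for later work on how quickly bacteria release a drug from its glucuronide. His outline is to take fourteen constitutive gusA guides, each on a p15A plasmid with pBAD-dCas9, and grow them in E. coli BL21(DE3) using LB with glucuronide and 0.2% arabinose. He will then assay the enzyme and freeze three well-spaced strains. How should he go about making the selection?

He should select the strains from cultures grown without arabinose. The proposed dose lowers GusA activity regardless of the guide, crowding the candidates at the bottom of the scale. Even with an equally treated no-guide control, he would lack the range to assign three levels, and the drug work would inherit any wrong assignments. Uninduced, the best guides already lower activity about 100-fold.

The revised outline should begin with a few guides and a no-guide strain. He should dilute overnight cultures 1:50 in selective LB with 1 mM p-nitrophenyl glucuronide, keeping one set free of added sugar and giving a second 0.2% arabinose. A no-guide culture lacking both additives marks the floor. After 3 hours at 37°C, he should assay washed, permeabilized cells and adjust for density.

If good guides come close to that floor uninduced, he can measure all fourteen that way, expressing each as a percentage of no-guide activity. He should then freeze three reproducibly separated strains and grow them without arabinose for the drug experiments too.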